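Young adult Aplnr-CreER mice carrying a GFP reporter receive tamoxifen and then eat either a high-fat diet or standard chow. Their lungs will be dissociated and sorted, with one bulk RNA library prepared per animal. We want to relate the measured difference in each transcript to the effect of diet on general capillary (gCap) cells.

Most people would collect CD31⁺ GFP⁺ cells and read the result as gCap expression. However, the driver also labels some arterial and venous cells. If these supply a fraction f of the RNA, a transcript's measured abundance is

B = (1 − f)g + fv,

where g and v are its abundances in gCap and non-capillary RNA. Even with g and v constant,

ΔB = (v − g)Δf.

Thus, when g is near zero, doubling f doubles the signal without any regulation. Sections place a few percent of labeled cells in arteries and veins, but may miss tiny vessels, so f remains unknown.

The remedy is to shrink f. Try a CD157⁻ Kit-high gate within the reporter-positive endothelium, using fluorescence-minus-one controls, and compare it with the parent and rejected cells.

The equation also identifies useful checks. Gpihbp1, shared with labeled venules, responds little to f. Slc6a2, Amigo2 and Gja5 have v far above g in young mice, so tighten until they stop falling or yield becomes limiting. Without such validation, call the sample gCap-enriched.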